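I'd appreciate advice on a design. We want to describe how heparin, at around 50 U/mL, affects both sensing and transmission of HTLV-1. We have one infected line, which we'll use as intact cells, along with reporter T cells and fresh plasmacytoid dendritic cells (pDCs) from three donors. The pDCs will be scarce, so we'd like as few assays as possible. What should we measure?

Differences between infected lines often confuse this kind of work, but you will be staying within one.

The difficulty with economising is that your competitor has many binding sites and will meet virus wrapped in a surface coating. One assay can speak for several only if the reagent blocks a step that they share. When a coating protects that step, the reagent may instead change which cells adhere, and the outcomes can diverge.

For you the coating is the viral biofilm, which probably hides virions from heparin while letting its chains anchor pDCs. A reporter assay alone would suggest that heparin does nothing. Interferon alone might suggest that it increases infection.

Expect more pDC contacts and more interferon, with no detectable shift in transmission. Support for this is narrow, so titrate the dose, and keep three readouts.

For sensing, mix 20,000 cells of each type and measure interferon at 20–24 hours, comparing within donors. Include a soluble TLR7 agonist with and without heparin.

For contacts, use fluorescent infected cells in low-adherence plates. Harvest gently at 4–5 hours, fix, stain for CD123 and acquire about 8,000 events by imaging flow cytometry. Divide true conjugates by the sum of conjugates, single pDCs and single infected cells, keeping the input ratio fixed.

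For transmission, run the reporter T cells in their own co-culture at the same heparin doses, which costs you no pDCs.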